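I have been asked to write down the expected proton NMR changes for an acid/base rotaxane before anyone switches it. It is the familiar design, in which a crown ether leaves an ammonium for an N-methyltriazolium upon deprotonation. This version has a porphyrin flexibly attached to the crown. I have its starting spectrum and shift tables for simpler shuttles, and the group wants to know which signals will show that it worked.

Before using those tables, I should consider what surrounds the triazolium at the start. In a simple shuttle it is relatively exposed. Here the dication can curl up and lay the porphyrin against it, so its methyl is probably shielded already. Bringing in the crown should open that fold and cost more shielding than it adds. I will therefore write down a downfield N–CH₃ change of around 0.6 ppm, although the tables say upfield.

The verdict on switching should rest elsewhere. I will ask for downfield moves near 1.5 ppm for the triazolium C–H and 0.7 ppm for the neighboring methylene, plus an upfield move near 1.2 ppm for the methylenes at the ammonium.

Folding remains a likely explanation with little direct evidence, so I will suggest switching a version without porphyrin to see the methyl revert to normal. If anyone needs distances, I will have to search conformers of both states and rank them with thermal and solvation terms included. An extended drawing cannot supply those distances.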